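Seeing methyl signals vanish from an NMR spectrum, a hurried chemist might declare that hot thiolate has simply uncapped two sulfur atoms on a pair of linked rings. Yet the treatment can expel one sulfur and close a new ring, whose spectrum also lacks those signals. In general, conditions forceful enough for one transformation may drive another, with a product that passes the same test.

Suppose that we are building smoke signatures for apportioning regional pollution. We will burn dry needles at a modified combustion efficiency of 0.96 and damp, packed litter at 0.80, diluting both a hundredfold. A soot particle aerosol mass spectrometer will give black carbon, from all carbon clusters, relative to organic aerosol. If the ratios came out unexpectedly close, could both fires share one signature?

Here too, an energetic treatment precedes identification, so it may contribute products of its own.

| Synthesis | Smoke measurement |
|---|---|
| Hot thiolate | Vaporizing laser |
| Susceptible sulfur compound | Abundant organics from smoldering litter |
| Unplanned ring closure | Probable charring |
| Missing methyl signals taken as success | Carbon clusters taken as soot |

The litter's ratio could be about ten times too high, concealing a real difference between the sources. A shared signature would be unjustified.

Where the excess falls is known from measurement, on limited evidence: C₅⁺ and larger clusters, led by C₅⁺, can make up about 90% of the smoldering signal. Recalculate both fires using only C₁⁺–C₄⁺, with ionization efficiency based on those ions and organic aerosol from the same laser-on periods. Before merging signatures, compare each ratio with thermal-optical elemental carbon divided by 1.8 times organic carbon.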